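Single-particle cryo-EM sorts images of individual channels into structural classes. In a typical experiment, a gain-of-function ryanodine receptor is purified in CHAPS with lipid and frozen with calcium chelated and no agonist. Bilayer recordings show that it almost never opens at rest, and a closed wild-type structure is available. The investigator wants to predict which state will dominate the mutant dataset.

A hasty prediction of "closed" can get the dominant state wrong, because particles report gating in detergent.

Consider a simplified two-state channel. If opening costs free energy G, in units of RT, its open fraction is 1/(1 + exp(G)). A mutation that weakens closed-state contacts subtracts m, and an activating preparation subtracts d. On the grid, the mutant's open fraction becomes 1/(1 + exp(G − m − d)).

Resting bilayers show only that G − m is well above zero. Closed wild-type particles show the same for G − d. Neither excludes m + d exceeding G, which gives an open majority.

Mild stimulation exposes m by supplying a push of its own. Therefore, record both channels with 2 mM ATP at 40 nM free calcium. If the mutant opens much more, plan for a possible open majority. Prepare and process wild type identically, assign states from the inner helices and gate radius, and check that grids and stimulated recordings rank the samples alike.

The two pushes differ, so values need not match, and particle fractions are not physiological open probabilities. Evidence that CHAPS supplies d is limited, which you can test by changing only the detergent.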